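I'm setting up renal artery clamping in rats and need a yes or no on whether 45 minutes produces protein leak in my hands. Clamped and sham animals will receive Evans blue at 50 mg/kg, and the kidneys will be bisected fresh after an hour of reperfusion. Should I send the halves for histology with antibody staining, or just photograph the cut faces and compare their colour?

Judging leak by a tracer's colour can give false negatives when the specimen is a thin, processed section. In paraffin sections of injured kidney, brightfield can show Evans blue in the vessels and none in tubules that contain albumin. The proposed reasons, both untested, are that the slice is too thin to look coloured and that processing removes dye.

Your fresh halves are millimetres thick and will have met no solvent, so neither could operate. At that scale the dye shows leak plainly, and antibody staining would supply locations that you haven't asked for.

Take the photographs. Inject about five minutes before releasing the clamp, and place clamped and sham halves under the same lighting. Shams should show blue vessels against pale cortex. Blue throughout the parenchyma of the clamped kidneys is your yes.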